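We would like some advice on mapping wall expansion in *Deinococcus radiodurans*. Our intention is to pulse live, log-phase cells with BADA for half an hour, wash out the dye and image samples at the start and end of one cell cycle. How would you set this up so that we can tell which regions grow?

I would include Nile Red. Your pulse marks the outer wall but can skip septa, and the unmarked wall goes on expanding, so you could overlook its growth. The reason for the gap is unsettled, but the membrane stain reveals those septa regardless.

Use 31 µM BADA, adding 15 µM Nile Red for the second 15 minutes, then rinse. Examine the colors separately in newly separated pairs, beginning with those whose green outlines enclose red-only septa. Disregard septa formed after the wash, and compare both red-only and green lengths between your time points.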